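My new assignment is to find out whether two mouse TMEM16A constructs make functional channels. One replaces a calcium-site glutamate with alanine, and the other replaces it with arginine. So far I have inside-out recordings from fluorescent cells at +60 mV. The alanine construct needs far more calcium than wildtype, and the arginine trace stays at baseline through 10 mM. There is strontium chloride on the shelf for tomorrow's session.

These currents arise when bound ions open channels, so a flat trace could simply reflect failed binding. Strontium shares calcium's vulnerability. I should pick the ion least disturbed by mutation, whatever its wildtype ranking. Cadmium, roughly a thousand times less potent than calcium normally, can open mutants that both ions leave shut, with no added cysteine. I will finish each recording with chelator-free 10 mM CdCl₂, checking washout and untransfected patches. A response would establish functional channels with defective calcium activation, while another flat trace would leave the question open.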